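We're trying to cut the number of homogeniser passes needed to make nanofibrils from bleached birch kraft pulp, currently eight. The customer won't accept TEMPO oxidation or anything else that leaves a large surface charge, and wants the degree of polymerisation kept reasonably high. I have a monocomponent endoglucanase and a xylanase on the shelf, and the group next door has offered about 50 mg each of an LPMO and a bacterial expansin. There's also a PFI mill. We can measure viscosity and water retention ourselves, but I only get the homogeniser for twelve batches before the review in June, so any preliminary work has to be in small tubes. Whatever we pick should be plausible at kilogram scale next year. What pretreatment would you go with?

I'd use mild endoglucanase treatment between two PFI refinings, which adds no charge and is proven at scale.

1. Screen 0, 0.01, 0.03, 0.1 and 0.3 mg protein per gram of pulp in tubes, with and without xylanase, at 2% consistency for two hours, typically at 50 °C and pH 6 to 7.
2. Stop at 90 °C for 20 minutes and wash. Choose the two best water retention results with viscosity your customer accepts.
3. Refine for about 2,000 revolutions before treatment and 5,000 afterwards.
4. Homogenise untreated, refined-only and both candidate pulps in duplicate, leaving four batches spare. Sample every pass.

If viscosity falls too far, use less endoglucanase and more refining. Skip the LPMO, which oxidises and cuts chains, and the expansin, which is unproven at scale.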